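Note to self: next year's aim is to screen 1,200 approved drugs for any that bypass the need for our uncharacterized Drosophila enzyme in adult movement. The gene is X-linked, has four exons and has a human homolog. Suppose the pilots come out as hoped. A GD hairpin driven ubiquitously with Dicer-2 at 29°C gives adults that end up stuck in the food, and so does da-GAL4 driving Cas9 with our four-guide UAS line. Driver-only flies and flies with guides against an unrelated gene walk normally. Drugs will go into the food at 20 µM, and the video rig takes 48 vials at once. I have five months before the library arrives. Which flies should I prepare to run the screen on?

Before choosing flies, ask whether the pilots would establish that there is any need to bypass. They would show that two treatments leave adults stuck in food, which is a common end for flies made ill in many unrelated ways. Separate side effects could easily converge on it. Your driver control does not test the hairpin's other targets, and harmless guides against another gene say nothing about where your four guides cut or what neighbouring sequence they disturb.

Nothing stated tells us whether that has happened, but the risk is serious. You could spend a year finding drugs that relieve reagent toxicity, and confirming hits in the second pilot genotype would not tie them to the enzyme.

Five months is enough to find out. Your guide line crossed to a germline Cas9 source can provide heritable deletions, maintained over FM7, whose hemizygous males carry neither hairpin nor Cas9 once those transgenes are crossed away.

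Prepare two independent sequence-confirmed nulls now, and commit to the screen only if they reproduce the movement defect and a wild-type transgene corrects it. In that case, screen the null males. Normal walking is a plausible result, and it should stop the screen as designed. I am confident this test must come first.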